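A kidney chip is meant to tell us whether a chemical harms human cells. Researchers often judge by KIM-1, an injury marker collected from the outflow. Yet some compounds kill cells without raising it, possibly by reducing its shedding from their surface. Staining for dead cells reveals the harm.

Fungal geneticists estimate mating by counting colonies that inherit drug resistance from both parents. Some mutants fuse normally but yield few colonies, probably because the fused cells stall or die. A microscope shows the fusion that the count misses.

Each test adds a requirement of its own, and failing that requirement looks like inactivity.

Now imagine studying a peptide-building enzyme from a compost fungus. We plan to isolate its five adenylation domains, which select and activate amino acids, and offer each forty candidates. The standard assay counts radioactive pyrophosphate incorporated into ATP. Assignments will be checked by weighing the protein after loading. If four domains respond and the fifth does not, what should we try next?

Here, too, the signal lies a step beyond the event of interest, so real activity can be missed. Activation consumes ATP, and label enters ATP only when that reaction runs backwards. Reversal is the counterpart of shedding a marker or growing a colony. A functional domain can be entirely silent, probably because its reaction is effectively irreversible, though nobody knows how often. Rebuilding the fifth protein might therefore fix nothing.

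First offer all forty candidates again with hydroxylamine, which captures the activated amino acid and needs only the forward reaction. Use 10 µM enzyme and 150 mM hydroxylamine for 16 hours at 30 °C. Add acidic ferric chloride and measure the colour at 540 nm against enzyme-free blanks. Question the protein or panel if this also fails. When weighing a version that includes the carrier domain, supply only about two equivalents of amino acid and ATP. Given excess, some domains attach several residues, obscuring the single addition you seek.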